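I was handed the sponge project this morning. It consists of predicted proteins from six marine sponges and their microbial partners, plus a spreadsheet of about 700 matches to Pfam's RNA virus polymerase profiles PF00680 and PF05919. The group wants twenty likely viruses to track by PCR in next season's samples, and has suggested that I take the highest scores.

I can't trust that ranking. Both profiles have had reverse transcriptase relatives in their source alignments, so my top twenty could include symbiont maturases. I'll build trees from those alignments, identify the viral polymerase and reverse transcriptase branches from known members, and, where both occur, make separate profiles. Then I'll subtract each hit's reverse transcriptase bit score from its viral polymerase bit score. Only clearly positive differences go on to validation, with withheld known proteins showing me what margin is convincing. Primer design can wait until then.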